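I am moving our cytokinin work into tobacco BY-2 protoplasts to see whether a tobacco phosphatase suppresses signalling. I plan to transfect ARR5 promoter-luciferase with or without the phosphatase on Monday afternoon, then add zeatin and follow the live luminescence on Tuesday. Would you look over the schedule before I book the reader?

Resting cells overnight with reporter alone is usual, but risks leaving almost no response to suppress. In Arabidopsis suspension protoplasts, waiting raises basal luciferase and masks induction, and even fresh reporter responds weakly.

Book Monday instead. Co-transfect a B-type regulator such as ARR2 to enlarge the response, start reading about six hours later, and add zeatin or mock at hour seven. Compare the integrated zeatin-minus-mock signal with and without phosphatase. These conditions may not transfer to tobacco, so first compare starting times and ARR2 doses, choosing the largest response relative to scatter.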